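Dear student,

Anyone mapping where a protein binds DNA would assume that a stronger signal means more binding. Yet when the tagged protein is supplied on a large piece of added DNA, doubtful sites can crowd the matching stretch of genome. The extra copies probably amplify background, so those sites need independent support.

Likewise, short steps in a mouse with a compressed spinal cord suggest weakness. But the more capable animals can take the shorter steps, probably because they hurt more. Swimming, which unloads the paws, ranks them more fairly. In both cases, a group scores highly through a trait that nobody meant to measure.

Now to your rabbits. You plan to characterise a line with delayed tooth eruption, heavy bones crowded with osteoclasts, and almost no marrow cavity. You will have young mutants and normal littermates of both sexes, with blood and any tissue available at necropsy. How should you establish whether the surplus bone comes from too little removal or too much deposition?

The tempting choice is serum CTX, a collagen fragment released by resorption. But your surplus osteoclasts resemble those extra DNA copies, and the ranking could flip as it does with gait. Mice with barely functional osteoclasts can have very high CTX, probably because they have so many. In rabbits I can only suspect this, but it would send you after deposition by mistake. Unlike a stretch of genome, the excess can't be masked out, and dividing by TRAcP 5b may fail because defective cells can secrete less of it.

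Measure resorption directly. Take spleen precursors from about six animals per genotype, pilot the M-CSF and RANKL doses, and culture on bone slices. Compare resorbed area and medium CTX per osteoclast. Even if those are normal, claim increased deposition only with positive evidence, such as calcein labelling.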